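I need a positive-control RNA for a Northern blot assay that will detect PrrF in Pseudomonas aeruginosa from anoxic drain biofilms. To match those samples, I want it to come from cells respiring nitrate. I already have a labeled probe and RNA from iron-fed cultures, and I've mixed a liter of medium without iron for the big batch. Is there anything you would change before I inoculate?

Dropping iron from the recipe is customary, but on nitrate it leaves cells barely growing, with PrrF and pvdS near baseline. However stunted or low in iron they are, your positive control could look negative.

Instead, add 10 µM calprotectin, an Fe(II)-binding protein, to medium containing 5 µM Fe(II) and 1 mM calcium. Extract after about 8 anaerobic hours at 37°C. Expect continued growth and induction of tens of times or more. Not every lab sees this, so check viable counts and blot a small batch against a buffer-only control before scaling up.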